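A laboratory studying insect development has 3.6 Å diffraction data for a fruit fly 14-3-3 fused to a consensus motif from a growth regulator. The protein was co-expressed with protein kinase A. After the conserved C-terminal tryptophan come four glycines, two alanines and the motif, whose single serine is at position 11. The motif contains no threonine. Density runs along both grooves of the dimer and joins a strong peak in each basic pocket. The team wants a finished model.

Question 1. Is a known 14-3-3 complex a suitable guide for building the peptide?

Answer 1. Yes, it is. Copying a known complex becomes risky when the tail offers the kinase a second target. In particular, a linker serine just ahead of the motif's arginines can apparently be phosphorylated and lie backwards in the groove, putting its phosphate in the usual pocket. The evidence for this is limited, but a weak map could hide it, so such constructs call for counting residues from the folded domain and refining rival sites in both directions. Here the linker contains only glycine and alanine, and the motif serine is the tail's only serine or threonine. There is no rival site, and the ordinary interpretation is appropriate.

Question 2. What steps produce the model?

Answer 2. First, refine the 14-3-3 core and calculate maps before adding peptide. Confirm that each pocket peak remains joined to peptide density, since an isolated peak could be sulfate from the crystallization solution.

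Second, superimpose a well-resolved complex on each subunit and use its peptide as the starting backbone, in the normal direction. Put phosphoserine 11 in the pocket and change the surrounding residues to those of the fly motif.

Third, connect the tether wherever density supports it. Look at symmetry mates, because the tail may come from a neighboring dimer. Eleven residues can span at most about 3.5 × 11, or 38.5 Å, between alpha carbons, which helps identify the donor subunit.

Fourth, refine with restraints suited to low resolution, and inspect geometry and omit density for each groove separately. Leave disordered linker residues unbuilt.

Finally, confirm the expected phosphorylation by mass spectrometry as a routine sample check.

Question 3. What can the team report?

Answer 3. They can report the intended motif bound in the conventional orientation, explaining that the assignment rests on the construct's single candidate site and the fit to the map. They should avoid detailed claims about side-chain contacts that the density does not resolve. They need neither competing reversed models nor a redesigned linker.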